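A small deletion in the yeast prion protein Sup35 slightly enlarges its aggregates. Add a tagged fragment to follow them, even at natural levels, and the difference vanishes, possibly because the fragment attracts the chaperones that break aggregates apart.

In mouse dentate gyrus, strong expression of a slow calcium indicator makes neurons more excitable, perhaps by buffering calcium. Seizures can come and go between reassuring early and final checks. In both cases, the reporter joins in the process it reports.

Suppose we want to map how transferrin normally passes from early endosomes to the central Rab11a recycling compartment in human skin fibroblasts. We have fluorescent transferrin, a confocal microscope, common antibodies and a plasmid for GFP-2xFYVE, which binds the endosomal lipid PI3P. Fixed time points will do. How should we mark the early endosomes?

One candidate marker would sit on working machinery inside living cells. Whatever occupies a component can change its job, often without obvious harm. Here 2xFYVE corresponds to the fragment or indicator, and it occupies a lipid needed to supply the central compartment. Our map could omit a normal stop.

In mouse Balb 3T3 fibroblasts, expressed PI3P probes act like inhibitors of Vps34, the enzyme making the lipid: Rab11a scatters and the compartment disappears, although transferrin leaves on time. Dilution greatly reduces the seizures, but choosing dim cells is no guarantee here. Human fibroblasts may well respond similarly, so use probe-free cells, load transferrin for 45 minutes, fix, and stain endogenous EEA1 and Rab11a. Before adopting the probe for live work, check in confocal stacks that expressing cells keep the cluster as well as their untransfected neighbours do.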